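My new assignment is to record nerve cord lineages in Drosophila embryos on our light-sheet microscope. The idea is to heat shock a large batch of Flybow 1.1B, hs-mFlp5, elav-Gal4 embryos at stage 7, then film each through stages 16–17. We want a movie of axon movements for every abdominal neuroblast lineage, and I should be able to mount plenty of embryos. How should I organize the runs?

The lone stage 7 shock is what catches my eye. With these transgenes it undersamples NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, all late to delaminate, and faster imaging can't reveal clones that were never marked. I suspect recombination follows delamination, although a delayed period of flipase activity favoring dividing cells would fit too.

So I need two independent one-hour collections. After 2.5 hours at 25°C for one and 6 hours for the other, each will spend 28 minutes in a 37°C bath on sealed plates. That puts the second shock at stage 11.

Can I count on this? For obtaining those six lineages, yes, since the later shock supplies them in this system. For a complete collection, no. Early neuroblasts will still usually be missing first-born cells, NB2-4 will lack its motorneuron, and I may never identify NB5-5. If a target stays rare, shocking nearer its delamination is only something to try.

I'll divide the runs between both cohorts and use DiI references to name the partial clones.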